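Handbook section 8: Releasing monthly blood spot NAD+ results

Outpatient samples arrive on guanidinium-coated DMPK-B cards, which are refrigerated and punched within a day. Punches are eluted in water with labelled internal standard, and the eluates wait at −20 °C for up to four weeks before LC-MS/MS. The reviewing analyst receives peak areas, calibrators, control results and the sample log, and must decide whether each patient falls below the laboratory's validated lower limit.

Routine review compares each value directly with the limit, which can mislead when water eluates from untreated or detergent-coated cards have been stored. Their NAD+ can rise roughly one and a half to nearly three times, even frozen, concealing deficiency. Our cards carry guanidinium, which prevents that rise, probably by inactivating enzymes. Routine review is therefore appropriate.

1. Confirm the dates in the sample log as usual. Prompt punching matters because these cards still lose around a fifth of their NAD+ during a month of refrigeration.
2. Check that calibrators and controls meet their acceptance limits, since this establishes that the run performed properly.
3. Divide each NAD+ peak area by its internal standard area and convert the ratio using the calibration curve. The ratio compensates for variation in injection and ionisation.
4. Report values below the limit as low and the others as not low. These eluates need no storage correction or repeat collection, because extracts from this card type are expected to hold steady over the wait.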